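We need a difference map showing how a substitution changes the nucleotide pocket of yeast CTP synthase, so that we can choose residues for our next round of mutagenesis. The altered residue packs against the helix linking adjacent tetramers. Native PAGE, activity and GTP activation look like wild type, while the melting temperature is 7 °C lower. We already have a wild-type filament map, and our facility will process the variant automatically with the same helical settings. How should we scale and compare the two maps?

Before comparing maps, find out which particle the variant map will represent. With a substitution beside the linking helix and a lower melting temperature, the sample may be mostly free tetramers. Your assays cannot exclude this, because tetramers can catalyze and respond to GTP, and oligomer bands do not demonstrate filaments in ice. The automatic job could reconstruct a rare assembled minority or force a false repeat onto unrelated particles. You would then choose mutations from misleading density.

1. Check in the filament model whether the residue supports backbone contacts or moves on assembly. Either makes it part of the interface.

2. Confirm ΔTm, the variant's melting temperature minus the wild type's, in one run, including a nonpolymerizing control if possible. Your −7 °C raises suspicion, though it could also reflect a less stable domain.

3. Above all, ask the facility to start with tetramer-sized blob picking and no helical symmetry. Request a box 1.5–2 times the tetramer's longest dimension, plus a larger pick for two joined tetramers.

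4. Review raw images and reference-free classes before allowing any tracing. If filaments are missing, freeze wild type at the same concentration and in the same buffer. Mass photometry or a range of concentrations can help distinguish poor association from grid damage.

5. Test solubility and screen afresh for every nucleotide mixture, since ligands can change assembly.

6. Compare like with like. If the variant is unassembled, obtain a free wild-type tetramer map with the same ligands. Align the maps, filter them to a common resolution and match their amplitudes before subtracting. Otherwise, changes caused by polymerization could be mistaken for direct effects on the pocket.

This concern rests on early observations in a different enzyme. If your screen shows abundant filaments, compare the filament maps as planned.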